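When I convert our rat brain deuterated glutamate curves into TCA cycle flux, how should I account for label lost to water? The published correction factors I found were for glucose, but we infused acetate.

Use an acetate-specific factor, because the glucose values include losses in glycolysis and at pyruvate, which acetate bypasses. Assuming you infused trideuterated acetate, I'd start with about 1.7 deuterons per newly labelled glutamate or glutamine molecule.

There are three losses to keep separate:

- Citrate synthase removes one of the three methyl deuterons, so at most two reach glutamate C4.
- Additional exchange removes roughly 15% of the remainder, giving about 1.7. De Graaf and colleagues' 2021 paper on kinetic isotope effects and label loss covers acetate as well as glucose in rat brain. Check its exact values and normalisation so that you don't count the first loss twice.
- The remaining label is lost as the cycle continues, so leave out the second-turn glutamate labelling used in carbon-13 models.

Convert your signal to deuteron concentration using the pre-infusion water peak, corrected for saturation, then divide by 1.7 to get the labelled molecule concentration. Fit that using plasma acetate enrichment as the input. Fix the retention factor, since it trades off against dilution and flux, and repeat the fit at 1.5 and 2.0 to show how much it matters. Don't estimate the loss from the rise in brain HDO, because much of that comes from the rest of the body.

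The larger uncertainty is probably compartmentation. Acetate is oxidised mainly in astrocytes and labels glutamine first, and your peak near 2.4 ppm contains both glutamine and glutamate in vivo. Fit it as Glx with an astrocyte and neuron model, constraining pool sizes, neuronal TCA flux and glutamate-glutamine cycling from proton spectra and published carbon-13 work. Without an input function or those constraints, report an apparent Glx labelling rate.

If absolute flux is central to the study, measure retention in a few rats given acetate labelled with both carbon-13 and deuterium on the methyl group. Carbon-13 NMR of brain extracts then distinguishes C4 carrying zero, one or two deuterons, separately for glutamate and glutamine.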